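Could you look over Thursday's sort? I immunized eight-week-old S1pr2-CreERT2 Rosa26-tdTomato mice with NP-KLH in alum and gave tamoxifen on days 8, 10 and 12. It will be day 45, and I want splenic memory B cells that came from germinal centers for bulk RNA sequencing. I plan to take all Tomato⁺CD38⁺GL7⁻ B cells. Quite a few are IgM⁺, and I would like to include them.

Go ahead and include them. Labeled IgM⁺ cells are suspect when constitutive BAC Aicda-cre trips a sensitive reporter in developing B cells, leaving marked naive descendants. Your driver is S1pr2, which marks germinal center cells rather than B-cell precursors, and you induced it during the response. That route into the gate is therefore absent.

Sort live CD3⁻CD19⁺CD138⁻CD38⁺GL7⁻Tomato⁺ singlets as planned. Requiring further memory markers would only cost you real cells. Background reports differ among labs and lines, so glance at Tomato in transitional cells while setting up, then collect.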